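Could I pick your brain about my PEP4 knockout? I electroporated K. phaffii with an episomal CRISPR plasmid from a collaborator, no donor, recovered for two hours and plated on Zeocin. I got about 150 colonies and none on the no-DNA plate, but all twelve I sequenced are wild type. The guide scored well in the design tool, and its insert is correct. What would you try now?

My best bet is that the plasmid is getting in but barely cutting. Your clean control supports the selection, and K. phaffii readily makes indels without a donor, so a working guide should have given several mutants in twelve. These are the causes I'd consider, likeliest first.

1. The guide is weak or poorly processed. Design scores are unreliable predictors, so clone two or three more against the first half of the coding sequence. If the vector uses a hammerhead ribozyme, its first six bases must be the reverse complement of the guide RNA's first six (the spacer, for Cas9), which is easily missed when swapping guides. Also check the target and PAM against your own reads.
2. The nuclease cassette is faulty or silent. Selection favours plasmids that have lost activity, so sequence the whole plasmid and ask whether the promoter needs induction. If it is damaged, get a fresh stock. If the nuclease is MAD7, check its nuclear localisation signal, because the SV40 signal that serves Cas9 well usually gives few mutants with MAD7 in this yeast. The host's Set7 signal generally works much better, but this depends on the codon version, so ask for a validated pairing.
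3. You missed the edited cells. Colonies can be mixed, and pep4 mutants may grow more slowly. Look for double peaks starting at the cut site, pick small, late colonies, and passage a few twice in Zeocin before restreaking and sequencing.

The quickest way to separate these is one transformation comparing your guide, the new guides, a guide-free plasmid and a guide your collaborator has validated. Use about 100 to 200 ng each and 100 µg/mL Zeocin. GUT1 makes a handy control target because mutants grow poorly on glycerol. If the control edits, the problem is your guide or locus, and if it fails, suspect the vector or its expression. Far fewer colonies than with the guide-free plasmid also suggests cutting.

If your strain is a ku70 mutant, add a donor with 1 kb arms straight away, because cut cells mostly die and leave unedited survivors. Should another round fail, replace PEP4 with a resistance cassette using the same arms. Either way, confirm a frameshift or deletion, then cure the CRISPR plasmid on plain YPD.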